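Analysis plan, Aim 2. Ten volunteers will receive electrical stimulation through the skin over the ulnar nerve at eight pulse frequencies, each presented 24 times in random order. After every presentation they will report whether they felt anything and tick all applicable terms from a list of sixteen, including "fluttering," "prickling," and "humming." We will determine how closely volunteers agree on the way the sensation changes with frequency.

The primary outcome will be the between-volunteer correlation of distances between frequencies. Volunteers may mark the same transition with different terms, so correlating term proportions can badly understate agreement. Subtracting each term's baseline leaves those changes in different columns.

For each volunteer, we will tabulate selection proportions by frequency and term, omitting unfelt presentations. We will run principal component analysis on that table, centered but unstandardized, and retain 95% of the variance. Euclidean distances between the frequencies' scores, divided by their maximum, will give 28 unique values, excluding the diagonal. We will correlate these for every pair of volunteers and report mean Pearson's r. The term-level correlation will be reported as shared vocabulary.

Confidence intervals will come from jackknifing volunteers, chance levels from shuffling frequency labels, and reliability from split halves. Because one sharp boundary can produce high agreement, we will repeat the calculation within any clusters.

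Validation of this approach is limited, so we will also collect direct dissimilarity ratings for comparison. Agreement will not be interpreted as identical sensation.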